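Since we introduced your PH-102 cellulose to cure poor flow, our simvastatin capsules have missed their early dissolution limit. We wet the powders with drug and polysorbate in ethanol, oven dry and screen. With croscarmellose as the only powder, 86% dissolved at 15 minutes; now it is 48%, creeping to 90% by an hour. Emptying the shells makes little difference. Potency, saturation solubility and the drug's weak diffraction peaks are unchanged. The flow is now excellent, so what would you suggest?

Keep the PH-102, but add it dry after the drying and screening. Wet only the croscarmellose with the drug and polysorbate solution, as you did originally.

The likeliest problem is that the cellulose is present during wetting. It takes up solution, so drug may dry in its pores and bind it into slowly dispersing granules, leaving less on the rapidly swelling croscarmellose. That fits slow but nearly complete release with unchanged solubility, and your checks argue against the shells, drug loss or a change in drug crystallinity. Drying with cellulose can also speed release in some formulations, so check before changing your process.

If the cellulose replaced some croscarmellose, you may also be short of disintegrant, so restore the original ratio of croscarmellose to drug. A third possibility is that the new mixture dries into coarser or harder granules, which would call for finer screening and a thinner layer in the oven.

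To separate these, make two small batches with identical composition and sieve cut, adding the cellulose before wetting in one and after drying in the other. Run them beside a plain dry blend and a lightly ground sample of the failing batch, sampling at 5, 10, 15 and 30 minutes. Recovery only with dry addition confirms the order matters, while recovery on grinding points to granule structure and offers a possible rework.

For the next batch, start with 20 to 30% PH-102 and blend for about ten minutes. If flow falls short, add 0.5% colloidal silica or more dry PH-102, aiming for a Carr's index near 20% or below. Check content uniformity, because the loaded powder can now segregate from the filler, and keep any magnesium stearate to about 0.5%, mixed in briefly at the end.

Should release still lag, add 2 to 4% dry croscarmellose or replace some cellulose with spray-dried lactose, which flows well and dissolves away.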